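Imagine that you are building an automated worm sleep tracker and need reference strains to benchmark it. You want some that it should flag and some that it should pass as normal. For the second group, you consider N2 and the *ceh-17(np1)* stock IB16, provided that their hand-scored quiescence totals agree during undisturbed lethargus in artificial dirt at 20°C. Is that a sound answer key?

That key could penalize your tracker for being right. IB16's totals look normal because its background offsets a real deficit. Outcross it, and you get less quiescence, shorter sleep bouts and longer motion bouts.

So genotype your candidates by allele-specific PCR for *fln-2(ot611)*, which comes along in IB16. Have the tracker compare frames every 2 seconds, calling movement under 1% of body size quiescent. Quiescence lasting beyond 6 seconds is sleep, and all else is motion. Now plot each sleep bout against the motion bout before it and compare slopes. Wild type slopes upward, while the mutant has no detectable rise in either background. Finally, backcross to wild type without *ot611*, preserving *np1* and discarding *ot611*.

Is that certain to give you a low-sleep reference? Under these conditions, outcrossing does reveal the deficit. Losing *ot611* alone is no guarantee, since the responsible variant hasn't been pinned down, so verify your line beside both parents. Then use N2 as normal, the outcrossed mutant for reduced totals, and both mutants for defective bout lengthening.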